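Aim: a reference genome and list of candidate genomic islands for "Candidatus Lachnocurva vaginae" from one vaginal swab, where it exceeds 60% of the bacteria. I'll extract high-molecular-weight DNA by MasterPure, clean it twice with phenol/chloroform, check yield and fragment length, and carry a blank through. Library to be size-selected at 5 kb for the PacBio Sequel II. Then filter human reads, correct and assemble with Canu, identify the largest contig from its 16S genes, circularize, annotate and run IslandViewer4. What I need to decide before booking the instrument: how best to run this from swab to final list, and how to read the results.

Let's imagine a false island despite a clean blank and correct 16S genes. Canu could have joined in a neighbor's DNA, but that generally needs a near-identical shared repeat that our reads cannot span. With long reads and a dominant target, this is unlikely, and mapping reads back should expose it.

Could we instead run short of coverage? Our 60% excludes human DNA. Still, even at 95% human, 10 Gb gives roughly 150-fold coverage of a genome of about 2 Mb, which is ample.

We can proceed as planned, booking once the cleaned DNA meets the facility's mass, length and purity requirements, allowing for size-selection losses. We pipette gently, remove residual phenol, filter human reads and use the Canu mode matching our read type. We then confirm the contig's 16S identity and single-copy marker completeness, trim the circular overlap, polish and annotate. Reads should span the closure and both boundaries of each IslandViewer4 call. Even depth supports a resident island, while reduced depth with reads skipping it suggests carriage by only some strains. We report a metagenome-assembled reference for this swab's dominant strain, ranking candidates higher when integrases, tRNA insertion sites or flanking repeats support them.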